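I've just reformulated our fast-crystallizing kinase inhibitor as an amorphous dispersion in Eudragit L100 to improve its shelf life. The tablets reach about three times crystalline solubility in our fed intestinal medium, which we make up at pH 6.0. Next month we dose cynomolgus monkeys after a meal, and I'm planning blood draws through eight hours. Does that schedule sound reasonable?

Test more acidic media before fixing the schedule. Fed monkey intestines reportedly span pH 5–6, and your enteric polymer dissolves poorly below about 6, so trapped drug could crystallize. Run tablets beside a crystalline control at pH 5.0, 5.5, 5.8 and 6.0, loading at least twice crystalline solubility, and inspect the residues microscopically. Lost supersaturation at 5.0–5.5, especially with crystals, warns of lower, much later exposure. I'm extrapolating from limited HPMCAS-HF evidence, so check with a fed/fasted crossover sampled to 48 hours, including draws between 8 and 24.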